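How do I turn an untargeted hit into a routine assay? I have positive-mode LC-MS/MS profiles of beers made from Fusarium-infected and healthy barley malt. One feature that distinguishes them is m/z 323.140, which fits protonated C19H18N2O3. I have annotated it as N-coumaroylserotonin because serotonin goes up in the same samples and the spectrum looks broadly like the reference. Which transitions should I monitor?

What stands out is that you have not said which acyl ion your sample gives. Formula, rising serotonin and general spectral resemblance can all survive moving one oxygen across the amide bond. In beer from F. culmorum-infected malt, this feature gives cinnamoyl at 131.050 instead of coumaroyl at 147.044, which puts that oxygen on the amine. A coumaroylserotonin assay could therefore read blank.

Open your own spectrum and subtract the acyl ion from 323.139. A loss of 192.090 fits oxygenated serotonin or an isomer, 176.095 fits serotonin, and 160.100 fits tryptamine. If you find the first, monitor 323.1 → 131.05, try 103.05 and 77.04 as qualifiers, and tune on infected-beer extract.

Leave 323.1 → 147.04 running while you spike in authentic coumaroylserotonin. A second peak with a different acyl ion rules out your annotation. Then verify that your transitions coelute with the original feature and exceed the control signal.

The evidence covers little biological variety, and the amine is unconfirmed. Call it a putative oxygenated cinnamoyl-serotonin derivative and report relative responses.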